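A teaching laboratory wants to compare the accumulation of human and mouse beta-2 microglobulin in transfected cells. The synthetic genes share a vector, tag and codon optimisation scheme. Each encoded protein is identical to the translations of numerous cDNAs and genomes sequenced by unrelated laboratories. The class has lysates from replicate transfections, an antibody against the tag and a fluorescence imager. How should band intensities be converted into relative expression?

A band arises in two stages. Cells make the protein encoded by the plasmid, and the blot converts that protein into signal.

The first stage can mislead when the design copies an error from a lone database submission. For example, RefSeq rhesus lymphocryptovirus glycoprotein H has a probable assembly error near residue 614 that keeps the frame open, removes a cysteine and greatly lowers expression. Overall identity conceals so small a change, which is why such references need independent confirmation at every residue. Here, many unrelated sources already give exactly the same proteins. That cause is excluded, and the standard calculation applies.

For the second stage, let m be the total protein loaded and f the fraction that is tagged product. Within the linear range, the background-corrected band signal is S = k × f × m, where k describes transfer and detection. A total protein stain gives T = c × m. Dividing removes the loading, leaving S/T = (k/c) × f.

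Proteins of similar size with the same tag, detected on one membrane, should have approximately the same k and c. It follows that f(mouse)/f(human) = (S/T for mouse)/(S/T for human).

The procedure simply meets those assumptions.

1. Measure the protein concentration of every lysate.
2. Run equal amounts of the human and mouse samples on one gel, with serial twofold dilutions.
3. Transfer them, record the total protein stain and probe for the tag.
4. Subtract background and retain unsaturated lanes in which halving the load halves the signal.
5. Calculate the ratio for each pair of transfections, then report its average and variation.

The class can take this as relative accumulation in the lysates. If the ratio differs from one, transfection, secretion, solubility, partner availability and turnover are reasonable explanations to explore. No resequencing or redesign is needed.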